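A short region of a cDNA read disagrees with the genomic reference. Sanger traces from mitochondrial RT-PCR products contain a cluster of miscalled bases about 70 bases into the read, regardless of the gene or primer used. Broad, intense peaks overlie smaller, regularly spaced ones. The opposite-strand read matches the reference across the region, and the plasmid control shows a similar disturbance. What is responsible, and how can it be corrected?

This is almost certainly a dye blob, caused by unincorporated dye terminators left after the sequencing reaction cleanup. They migrate at characteristic positions, commonly around 70 bases, whatever the template or primer. The small, regular peaks underneath are the true sequence. The matching opposite strand and the affected plasmid control rule out RNA editing or a real variant as the explanation.

The fix is better cleanup after cycle sequencing, so repurifying the PCR product alone is unlikely to help. For ethanol/EDTA precipitation of a 20 microlitre reaction, add 5 microlitres of 125 mM EDTA and 60 microlitres of absolute ethanol, leave it for 15 minutes at room temperature, and spin. Remove all the supernatant and wash with fresh 70% ethanol, twice if necessary. Chilling or excess ethanol brings down more free dye. With Sephadex columns, load onto the centre of the bed so that nothing bypasses the resin. BigDye XTerminator is a good alternative, provided it gets the full vortexing time. If a facility does the cleanup, send them the control trace and ask for a rerun.

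Weak reactions make blobs worse because more terminator goes unused. If the raw signal is low throughout, check the primer and template amounts, aiming for about 3.2 pmol of primer and 1 to 2 ng of PCR product per 100 bases. Strong signal with a blob points to cleanup alone, which you can confirm by splitting a plasmid reaction between two cleanup methods.

You may not need to repeat the existing samples. Mask the affected bases and take the consensus from the clean opposite strand, correcting calls by hand only where the underlying peaks are unambiguous. Avoid filling them in from the genome, since that could conceal real editing in other transcripts. Where you need clean coverage on both strands, use a primer 150 to 200 bases from the region so that it falls beyond the blob.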